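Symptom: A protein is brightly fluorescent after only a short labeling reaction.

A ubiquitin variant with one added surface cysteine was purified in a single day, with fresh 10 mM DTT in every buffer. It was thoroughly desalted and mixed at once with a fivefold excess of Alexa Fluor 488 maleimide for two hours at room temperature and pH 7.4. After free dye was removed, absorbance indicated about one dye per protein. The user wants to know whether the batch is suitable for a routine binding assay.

Readings like this arise when a free thiol meets a maleimide. The reaction is fast and ends once each cysteine carries a dye, so incorporation levels off near one per protein.

Fluorescence can mislead when a cysteine variant has been stored without reductant. It may then form a disulfide dimer, which sometimes survives TCEP and needs about 10 mM DTT. With the cysteine blocked, a long incubation in excess dye labels lysines instead, and the product may still respond to its binding partner. Such a stock calls for a nonreducing gel before labeling and peptide mapping afterward.

This protein, however, was in fresh 10 mM DTT until moments before the dye went in. It had little opportunity to dimerize, and two hours at pH 7.4 allows little reaction with amines. The ordinary reading is right: the cysteine labeled efficiently.

No corrective action is needed. Record the dye-to-protein ratio, freeze aliquots away from light, and run the binding assay with its usual unlabeled competitor control.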